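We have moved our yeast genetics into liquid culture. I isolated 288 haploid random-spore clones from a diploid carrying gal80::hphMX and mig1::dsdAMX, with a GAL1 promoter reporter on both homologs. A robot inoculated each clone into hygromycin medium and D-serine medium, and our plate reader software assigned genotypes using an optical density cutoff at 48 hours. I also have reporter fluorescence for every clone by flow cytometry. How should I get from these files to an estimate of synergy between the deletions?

Your most important job is to establish the MIG1 genotype of every clone from its DNA. The reader measures density precisely, but growth in D-serine depends on nitrogen source and uptake as well as on the cassette. On agar, this marker can be miscalled much more often than antibiotic markers. The evidence is sparse and gives no rate for liquid culture, so the plan includes measuring yours.

Control wells cannot vouch for every progeny background, and replicate wells share the same bias. An even split proves little, since false positives offset false negatives. Meanwhile, with balanced alleles, a random symmetric error rate e multiplies your interaction by about 1 − 2e. If slow-growing carriers tend to miss the cutoff, you could also see synergy that does not exist.

1. Keep the reader calls, marking the D-serine ones as provisional.
2. Perform colony PCR on all 288 stocks that supplied the cytometer. Use three primers, one outside the deleted region, one in dsdAMX and one in MIG1, so that product length identifies the allele. Include the two parents and a reaction without template.
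3. Rerun any reaction lacking a product. If a clone yields both products, streak it out and check its ploidy.
4. Amplify GAL80 in about 30 clones drawn from all four classes, and type the whole set if you confirm a mistake. A clean sample of 30 only puts the rate below roughly 10% at 95% confidence.
5. If you have expression or sequence data, verify that deleted genes show only background signal.
6. Cross-tabulate reader and PCR calls by error direction, microplate and GAL80 genotype. Retest mismatches from single colonies.
7. Store reader, PCR and final genotypes in separate columns. Leave unsettled clones missing and recheck segregation.

Then regress log fluorescence on the two final genotypes and their product, whose coefficient measures departure from multiplicative effects. You can rely on the reader alone once it has matched PCR across your genotypes in this medium.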